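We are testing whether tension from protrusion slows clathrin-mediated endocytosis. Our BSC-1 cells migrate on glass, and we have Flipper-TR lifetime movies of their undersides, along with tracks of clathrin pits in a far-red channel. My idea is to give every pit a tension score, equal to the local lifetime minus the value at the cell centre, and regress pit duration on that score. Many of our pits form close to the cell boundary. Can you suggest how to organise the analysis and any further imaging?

Fix the score before running the regression, because pits near the boundary will score high whether or not that edge is pushing. The confocal section there includes membrane that has left the glass, and such membrane reads about 0.25 ns longer than the adhered underside. This affects a zone 1–2 µm deep and persists without actin dynamics. Anything else that distinguishes peripheral pits could then pass for an effect of protrusive tension.

First, measure the offset in your cells by segmenting plasma membrane in an extra plane about 3 µm up and comparing it with the bottom.

Second, assign each stretch of edge a velocity. Treat values above +0.2 µm/min as protrusion, those below −0.2 µm/min as retraction, and the rest as stationary. Flag stationary stretches that ruffle, since they may still carry gradients.

Third, build lifetime profiles for each class, reaching 10 µm or more from the boundary if there is room. A reference only 5 µm in is too close.

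Fourth, collect the same profiles after treatment with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Use comparable shapes, ideally by micropatterning both groups, which is the setting where this correction is established. The affected zone ends where the treated profile becomes level.

Fifth, define the new score as untreated lifetime minus arrested lifetime at the pit's distance from the edge. Without a matched control, drop pits and pixels within 2 µm of the boundary and use the remaining absolute lifetimes.

Sixth, verify the signal past that zone. Protrusions should show an extended, near-linear descent and retractions a low, flat profile. Arrest should erase the descent but leave the peripheral peak and vertical offset, while 85 µM CK-666 should reduce both lifetime and gradient. Slowly moving cells may give only a weak slope.

Then run your regression, comparing pits at equal distances behind protruding and retracting edges and accounting for clustering by cell. Keep the score in nanoseconds unless you calibrate this line, since lipid composition affects it too.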